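Blue antenna complexes sit loosely on the photosynthetic membranes of cyanobacteria, collecting light. When EDTA is applied to remove part of ATP synthase, they fall away as well, and activity in dim light reads misleadingly low until they are added back. In general, a removal step endangers whatever else is weakly attached.

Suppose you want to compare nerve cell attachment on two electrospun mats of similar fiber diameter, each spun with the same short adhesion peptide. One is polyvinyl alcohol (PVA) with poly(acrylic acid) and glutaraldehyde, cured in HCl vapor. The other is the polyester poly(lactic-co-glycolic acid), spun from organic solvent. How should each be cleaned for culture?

Both mats must give up a residue while keeping an ingredient that was simply mixed in.

| Role | Cyanobacterial membranes | Mats |
|---|---|---|
| Treatment | EDTA | Washing |
| Intended loss | Part of ATP synthase | Acid or solvent |
| Unintended loss | Antennae | Peptide |
| Underestimated result | Photosynthetic rate | Cell attachment |

PVA washed first in water or medium loses its peptide and performs like plain PVA. For the polyester, leaching is only a suspicion. Unequal losses could pass for a difference in how well the polymers suit nerve cells.

The two need different remedies. Polyester hydrolyzes in strong base, so dry it under vacuum, wash it normally and check retention with fluorescent peptide. If much escapes, coat or couple the peptide after washing, much as antennae are restored after stripping.

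The PVA mat needs no such replacement, provided that base is its first liquid, an effect that remains unexplained. Put it and a peptide-free control, cured and dry, into 1 M NaOH (corrosive) for 12 hours at room temperature. Then wash with medium until the pH settles at the medium's own value.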